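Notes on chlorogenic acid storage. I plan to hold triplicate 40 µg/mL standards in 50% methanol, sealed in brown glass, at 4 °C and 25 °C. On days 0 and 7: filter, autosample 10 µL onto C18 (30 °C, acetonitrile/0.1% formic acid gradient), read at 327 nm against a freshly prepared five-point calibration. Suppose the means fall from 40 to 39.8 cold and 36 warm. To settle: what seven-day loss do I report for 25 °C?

Let's put the arithmetic up first. The warm standards go from 40 to 36 µg/mL, a fall of 4 in 40, or 10%. The cold ones go from 40 to 39.8, a fall of 0.5%. Now we ask whether anything other than real loss could open that gap.

Could injection or detector response have shifted between runs? An autosampler delivering 10 µL typically repeats to roughly 1% or better, and fresh calibration on each day cancels changes in detector response. Making up those calibrants might add an error of roughly 1 to 2%. To explain our result, we would need an error near 10% that affects only the warm samples. The cold samples go through the same filtration, run and calibration and come back at 39.8, so a shared shift of that size is not credible. Ordinary variation does mean that we cannot distinguish the 0.5% cold change from zero.

Next we ask whether the peak represents what is left. Brown glass largely removes light-driven isomerisation, and sealing limits evaporation. At 25 °C, chlorogenic acid can slowly undergo acyl migration to its positional isomers, with some hydrolysis or ester formation also possible. These products still absorb near 327 nm, so coelution would hide some loss. However, an acidified C18 gradient normally separates them, and we are integrating the parent peak. Material that has become an isomer properly counts as lost chlorogenic acid.

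So we report a 10% loss of chlorogenic acid over seven days at 25 °C, from 40 to 36 µg/mL, in 50% methanol in sealed brown glass. Alongside it, we report that the 4 °C standards were essentially unchanged, with 99.5% remaining.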